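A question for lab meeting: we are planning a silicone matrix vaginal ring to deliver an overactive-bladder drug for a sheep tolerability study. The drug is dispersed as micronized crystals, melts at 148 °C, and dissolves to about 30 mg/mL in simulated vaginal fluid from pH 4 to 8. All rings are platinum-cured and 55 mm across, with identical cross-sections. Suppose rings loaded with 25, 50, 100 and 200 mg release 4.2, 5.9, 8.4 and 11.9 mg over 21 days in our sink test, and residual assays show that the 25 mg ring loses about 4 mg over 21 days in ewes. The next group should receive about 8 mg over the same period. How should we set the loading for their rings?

Start with how release scales in the sink test. Each doubling of loading raises it by about 1.4 times, and quadrupling from 25 to 100 mg doubles it. That square-root relationship is what you would expect when dispersed crystals dissolve and drug diffuses out through a growing depleted layer of silicone. Simply doubling the load to 50 mg should therefore deliver only about 6 mg.

The next question is whether that scaling carries into ewes. With a poorly soluble drug, the small volume of vaginal fluid can approach saturation, and extra loading then buys little. Here the target averages about 0.4 mg a day against a solubility of 30 mg/mL, so even modest fluid turnover and absorption should maintain a sink. Solubility also holds across the relevant pH range. Most usefully, the 25 mg ring loses about the same amount in ewes as in the bath, which supports the matrix controlling release in both.

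Could a higher load change the mechanism? Soluble crystals can form connected pores or draw in water, but 100 mg is only a percent or two of a ring weighing several grams, and your series stays regular through 200 mg. That regularity also argues against significant cure inhibition. Melting during manufacture is unlikely at ordinary cure temperatures below 148 °C, and exhaustion is no concern when over nine tenths of the drug stays in the ring.

Scaling from the animal result, doubling 4 mg requires four times the loading. The sink curve alone suggests about 90 mg, but that difference is within the precision of your residual estimate. Release will be fastest in the first days, as with the current ring.

I would load the next rings with 100 mg, keeping the geometry and cure unchanged, and expect about 8 mg released over 21 days. The one check is to assay the used rings against unused ones from the same batch. I am quite confident the group average will land near your target.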